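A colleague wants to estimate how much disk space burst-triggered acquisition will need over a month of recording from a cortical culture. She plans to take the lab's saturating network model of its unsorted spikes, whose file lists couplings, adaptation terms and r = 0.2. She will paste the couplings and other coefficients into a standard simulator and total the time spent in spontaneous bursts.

The plan needs to carry over r and the negative-binomial sampler it belongs to. That sampler's variance, λ + λ²/r at mean λ, supplies noise that shortens bursts in this model. A standard Poisson simulator removes it, leaving bursts frequent but longer and distorting the total behind her storage estimate. Refitting under Poisson would mislead her too, by making bursts very scarce. Even the intact model matches the culture only partly, so the budget will be approximate. She should keep the negative-binomial fit and total burst time using its own sampler at r = 0.2.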